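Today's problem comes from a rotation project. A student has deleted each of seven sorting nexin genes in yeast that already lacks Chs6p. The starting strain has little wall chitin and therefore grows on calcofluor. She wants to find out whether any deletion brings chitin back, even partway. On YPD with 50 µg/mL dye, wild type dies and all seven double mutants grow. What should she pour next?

She should pour a different medium. I know that more dye is tempting, but on YPD at 100 µg/mL a trafficking mutant can stop growing with no added chitin at all. And at 50, YPD can conceal a real, partial gain. Synthetic complete medium at 50 can expose that gain, perhaps because cells make more chitin on it.

Here is your liter. Put 6.7 grams of yeast nitrogen base, complete supplements, 20 grams of glucose and 20 of agar into 900 mL. Sterilize it, cool it, and add 100 mL of sterile 0.7 molar potassium phosphate, pH 7.0. Skip that buffer and your dye precipitates. Now add Fluorescent Brightener 28 to 50 µg/mL, and make a matching batch without it.

You need five controls: wild type, chs6Δ, and chs6Δ combined with apl2Δ for a strong positive, apl6Δ for a weak positive, or apl1Δ for nonspecific sensitivity. Run these first, because we have only thin evidence, from YPH499. Take the lowest dose that tells the weak positive from chs6Δ and leaves the nonspecific control alone.

Next, spot tenfold dilutions of everything, incubate at 30°C, and look on days two and three. Keep whatever the dye reproducibly inhibits more than chs6Δ. If YPD shows nothing for that strain, it may simply be a weak suppressor.

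Finally, measure chitin in your hits and your uncertain negatives. Heat 35 to 50 milligrams of cells in 6% KOH at 95°C for 90 minutes. Wash the pellet and give it chitinase for 18 hours at 37°C, pH 6.0. Develop the released N-acetylglucosamine with borate and dimethylaminobenzaldehyde, and read at 570 nanometers against standards from 0 to 2 millimolar. Millimolar times digest microliters, divided by milligrams of cells, gives nanomoles per milligram. Normalize to wild type and repeat independently. Unless chitin exceeds the chs6Δ level, you have not shown restoration.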